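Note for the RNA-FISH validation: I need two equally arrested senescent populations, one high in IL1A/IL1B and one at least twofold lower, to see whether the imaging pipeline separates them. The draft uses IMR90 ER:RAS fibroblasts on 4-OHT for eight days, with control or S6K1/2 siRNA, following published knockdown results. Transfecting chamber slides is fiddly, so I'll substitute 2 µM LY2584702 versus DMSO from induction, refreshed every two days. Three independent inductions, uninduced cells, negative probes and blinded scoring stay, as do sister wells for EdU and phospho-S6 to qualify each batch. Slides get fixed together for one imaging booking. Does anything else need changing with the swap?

The pipeline can only be judged if the two populations really differ in IL1A and IL1B RNA, and the evidence for that difference comes from knockdown. The siRNAs remove two proteins, whereas LY2584702 inhibits catalytic activity and is chiefly characterized as an S6K1 inhibitor. At 2 µM it may cover S6K2 adequately, and it may well lower both transcripts, but I cannot carry a twofold effect over from one treatment to the other with confidence.

Would the existing sister wells reveal a shortfall? Phospho-S6 shows that the drug is active, which, together with replacement every two days, deals with loss of potency. It does not show how far the interleukin transcripts have fallen, since S6 phosphorylation and inflammatory transcription need not respond in proportion. Starting the drug at induction could alter entry into arrest, but EdU already tests that in each batch. Uninduced cells and negative probes establish baseline and background, while three inductions and blinded scoring cover batch variation and observer bias. Drug exposure should also be more even across a slide than transfection, which favors the swap.

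That leaves a batch able to pass every qualification while lacking the contrast it was made to provide. If the images then showed little separation, I could not tell whether the pipeline had failed or had correctly reported similar populations. The FISH cannot settle this, because it is the method under test. With all slides committed to one booking, the ambiguity would also emerge only after the imaging time was spent.

An independent RNA measurement costs little by comparison. I would keep the inhibitor and add one sister well per condition to each induction, harvested on day eight for IL1A and IL1B RT-qPCR and read before imaging. Batches with matched arrest and at least a twofold reduction in both transcripts go to the microscope. If the inhibitor falls short, I would move the booking and return to siRNA, holding those cultures to the same threshold.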